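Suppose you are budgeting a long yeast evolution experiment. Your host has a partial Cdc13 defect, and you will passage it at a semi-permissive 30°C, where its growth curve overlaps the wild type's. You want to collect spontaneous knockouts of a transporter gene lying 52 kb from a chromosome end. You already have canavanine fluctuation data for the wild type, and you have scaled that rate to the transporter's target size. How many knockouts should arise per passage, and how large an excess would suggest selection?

First, measure the mutation rate at that position in the mutant itself. Until you have it, pencil in about four times your wild-type figure.

Why, when the cells look so healthy? A growth curve describes the majority. In a few cells, an uncapped end loses one strand for 70 kb or more, and the remaining strand mutates very readily. Survivors of those episodes can produce most of your knockouts. Borrow the wild-type rate, and you could credit selection with mutants that mutation alone supplied.

So delete native CAN1 and put a copy beside the transporter. Build another strain with it more than 90 kb inward, where you expect no increase, and make wild-type partners for both. Keep them at 23°C, grow a dozen or more cultures each at 30°C, and select at 23°C. Obtain μ from μ = f/ln(Nμ), with f the mutant frequency and N the final population. Take the median and its 95% interval, adjust for target size, and multiply by divisions per passage. Trust that over my factor of four, which comes from a single allele on a single arm.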